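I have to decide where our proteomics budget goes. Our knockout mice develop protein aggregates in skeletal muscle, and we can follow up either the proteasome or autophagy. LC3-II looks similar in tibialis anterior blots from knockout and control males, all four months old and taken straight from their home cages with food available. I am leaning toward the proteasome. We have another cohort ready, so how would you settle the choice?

An LC3-II band records the balance of autophagosome production and destruction, so it can look normal when both have slowed. Your blots therefore leave autophagy in contention.

Before spending the budget, establish that you can detect turnover. Give fed controls two intraperitoneal injections of vehicle or 0.4 mg/kg colchicine, 24 hours apart, and dissect a day after the second. Colchicine restricts clearance and ordinarily builds up LC3-II without fasting, although this has not held in every lab.

If your controls respond clearly, repeat with both genotypes, choosing numbers from the pilot's variability. Calculate each genotype's mean normalized LC3-II with drug minus its vehicle mean, and test the genotype-by-drug interaction. A smaller buildup in knockouts favors pursuing autophagy.

If controls do not respond, basal flux is unresolved, which lends no support to the proteasome. Resist escalating to 0.6 mg/kg, a potentially lethal dose. Add drug and vehicle groups fasted during treatment, as you would to investigate induced flux. Get specific welfare approval, leave water available and pilot the shortest workable fast under close observation. Any deficit found there applies only to induced autophagy.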